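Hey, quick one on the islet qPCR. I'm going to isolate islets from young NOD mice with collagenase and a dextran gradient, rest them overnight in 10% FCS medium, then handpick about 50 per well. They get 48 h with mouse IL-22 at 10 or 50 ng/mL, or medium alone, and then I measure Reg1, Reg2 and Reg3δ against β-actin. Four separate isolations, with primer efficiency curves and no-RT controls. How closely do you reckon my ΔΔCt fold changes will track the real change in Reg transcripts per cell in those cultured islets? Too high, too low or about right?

Your readout is Reg cDNA relative to β-actin cDNA, pooled across everything in the well. It tracks the average change per cell provided the primers are specific and actin per cell stays steady. A twofold actin shift would give a twofold error, but IL-22 acts mainly through STAT3 and is unlikely to cause that much growth or change in cell composition in 48 hours. Similar actin Cts at matched RNA input would be reassuring. Reg1 and Reg2 are close relatives, so place the primers in divergent sequence.

Could 50 ng/mL be killing cells and mimicking regulation? It would need to cause substantial, selective cell loss or a strong injury response. That is an ordinary dose of a cytokine that generally supports survival, and dead cells quickly lose their RNA, so I don't think toxicity is a serious contender.

The other possible source of signal is adherent acinar tissue, which is rich in Reg transcripts and responds to IL-22. Even a little could matter if you wanted to attribute the response to beta cells. However, the gradient, overnight rest and handpicking remove most of it, and acinar cells survive poorly in culture. If IL-22 did nothing, leftover acinar tissue and isolation stress would affect all wells from an isolation alike, giving ratios scattered around one. They would not produce a consistent dose-related rise. An amylase assay on the same cDNA would show any uneven carryover.

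I expect your fold changes to be about right, with no clear bias in either direction. Compare each dose with its own isolation's medium control, and correct for efficiency if the curves differ. If a control Ct is near the detection limit, treat that fold change as approximate. Report the result as the average change in cultured islets relative to untreated ones, since it won't identify which cells responded.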